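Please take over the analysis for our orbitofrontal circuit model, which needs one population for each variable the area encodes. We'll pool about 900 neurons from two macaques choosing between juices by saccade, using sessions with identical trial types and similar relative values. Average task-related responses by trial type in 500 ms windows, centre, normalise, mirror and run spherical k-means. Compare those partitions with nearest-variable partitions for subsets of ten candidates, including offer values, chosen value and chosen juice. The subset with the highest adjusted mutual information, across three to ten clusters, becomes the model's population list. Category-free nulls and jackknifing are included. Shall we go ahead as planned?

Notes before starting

The output becomes the model's architecture, so I need to know whether the winning subset can be read as a complete list. Pooling is my first thought, since differences between sessions could masquerade as cell classes. But trial types are identical and relative values similar, so each coordinate means nearly the same thing throughout, and normalising removes firing-rate differences. Counting several windows from one neuron also seems tolerable, because I am listing variables without estimating population sizes.

Mirroring needs more care. It rightly treats positive and negative coding alike, but each variable then occupies two opposite clusters. Ten clusters can resolve about five variables, which accommodates two offer values, chosen value and chosen juice. That is adequate unless the fit is still improving at the limit.

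What bothers me is that the competing subsets differ in how easily their boundaries can be reproduced, as well as in whether they are true. Chosen value correlates with the offer values, and so does chosen juice. Neighbouring populations will overlap, and k-means will cut between them unreliably. A smaller subset that merges them could agree almost perfectly with a coarse clustering and beat the correct list. Adjusted mutual information corrects for chance agreement, but charges nothing for a distinction that both partitions omit. It also compares only labels, so a variable can win a cluster while pointing well away from its centre. The nulls test whether categories exist, and jackknifing tests stability. A consistently merged answer would pass both.

I'll run the pipeline, but I won't automatically adopt its maximum. First I'll feed it synthetic populations of three, four and five known variables, using our trial types and noise, to see whether it recovers them. Then I'll check the real clusters for reproducible residual tuning to omitted candidates, adding populations where that appears. I'm confident the score cannot guarantee completeness, though whether it actually drops a variable here remains an open risk.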